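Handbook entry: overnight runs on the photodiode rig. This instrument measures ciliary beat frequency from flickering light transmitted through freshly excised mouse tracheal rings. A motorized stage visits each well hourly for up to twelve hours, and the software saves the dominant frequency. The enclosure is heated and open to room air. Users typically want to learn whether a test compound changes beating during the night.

1. Prepare 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. These suffice for twelve hours of beating without added calcium, magnesium or buffer. Plain saline fails within hours, and frequency sags if only potassium is added.
2. Dissect in this mixture and hold wells at 37–37.5 °C. Chilled saline or long refrigeration leaves far fewer cells beating.
3. Assign untreated rings from every mouse, and compare compounds with those rings hour by hour. Frequency increases by approximately a third on its own, so change from the first reading misstates the effect. Richer medium does not abolish this rise.
4. Inspect rings by video at both ends of the run, counting beating cells and tracking 1 µm beads. The photodiode can report a normal frequency from isolated cells that move no fluid.
5. Before first use, complete a trial night against L-15 with 10% fetal bovine serum, and check pH. The bath has limited validation, which does not cover repeated readings of one ring.
6. Add calcium or buffer when the question requires external calcium or fixed pH, since this mixture provides neither.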